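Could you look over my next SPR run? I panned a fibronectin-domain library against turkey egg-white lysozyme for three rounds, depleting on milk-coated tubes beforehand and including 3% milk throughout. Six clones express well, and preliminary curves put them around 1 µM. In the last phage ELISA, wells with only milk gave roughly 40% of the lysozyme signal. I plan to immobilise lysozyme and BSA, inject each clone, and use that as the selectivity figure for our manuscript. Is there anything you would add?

Add bovine α-lactalbumin, and give it a full titration. It has lysozyme's fold despite modest sequence identity and opposite net charge. Depleting and panning in milk does not ensure that clones recognising it are gone. Some could bind it as tightly as lysozyme, and your planned figure would still make them look selective.

Here is how I would organise the work.

1. Confirm every blocker used, list its proteins and check for any further relatives by fold and sequence.
2. Retrieve the earlier ELISAs and compare milk-only with lysozyme wells in each round. Your final background is high enough to raise suspicion of cross-reactivity, although it does not prove it.
3. Make purified α-lactalbumin your first control surface. Record whether the preparation is calcium-depleted, because calcium affects its conformation.
4. Retain BSA as an unrelated protein the library encountered. If a channel remains after your reference, use cytochrome c to check attraction to positive charge.
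5. Inject each clone over lysozyme and α-lactalbumin in eight twofold dilutions from 10 µM to about 0.08 µM. Continue downward if responses saturate. For BSA and cytochrome c, 10 µM is enough.
6. Inject the unselected fibronectin domain over all surfaces to see whether the binding was acquired.
7. Put Kd(α-lactalbumin)/Kd(lysozyme) in the figure for each clone, keeping orientation and fitting model constant. A ratio close to one means the clone does not discriminate. Mark any Kd over 10 µM as approximate.

A response on α-lactalbumin, with the parent and unrelated surfaces negative, suggests a shared epitope. Responses on BSA or cytochrome c suggest stickiness. If your clones oligomerise and the surfaces are dense, report apparent affinities, since reversing the assay may change them.

The evidence for this problem is too narrow to predict how many of your six are affected. If none is selective enough, consider panning without milk and counter-selecting with purified α-lactalbumin, then repeat this run.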